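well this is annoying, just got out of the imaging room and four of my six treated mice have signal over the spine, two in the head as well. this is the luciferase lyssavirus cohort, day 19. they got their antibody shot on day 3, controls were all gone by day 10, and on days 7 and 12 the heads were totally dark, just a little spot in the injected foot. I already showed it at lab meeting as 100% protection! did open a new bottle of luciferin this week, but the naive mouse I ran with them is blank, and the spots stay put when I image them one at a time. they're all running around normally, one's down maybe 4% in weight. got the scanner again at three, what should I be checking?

This is most likely real CNS breakthrough, since the blank naive and fixed spots argue against an artefact, and signal can precede symptoms. One dose may only delay disease, and that foot spot suggests virus kept replicating. It can rebound two to three weeks after dosing, even with antibody remaining. Escape is less likely.

1. Rescan everyone with the day 12 luciferin dose, timing and settings, adding side views and a longer exposure with the foot covered.
2. Compare foot, spine and head flux across days on one scale. Rebound varies between models, so check for rising signal.
3. Check weight and gait before anaesthesia, alert animal care and monitor twice daily for humane endpoints.
4. Save serum for antibody levels, and endpoint brain and cord for RT-qPCR and sequencing to check for escape.

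Tell your PI today that protection may really be delay. Follow the negatives to about day 100, since relapse can take months, then run RT-qPCR, because imaging misses low-level infection.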